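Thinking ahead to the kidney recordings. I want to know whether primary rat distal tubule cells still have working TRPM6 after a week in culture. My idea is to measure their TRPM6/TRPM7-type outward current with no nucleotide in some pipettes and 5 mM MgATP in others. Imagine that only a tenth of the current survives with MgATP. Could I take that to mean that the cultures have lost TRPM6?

Not from that alone. I'm tempted to read it as all or nothing, because heteromers overexpressed in HEK 293 cells shrug off MgATP. But in mouse trophoblast stem cells, native TRPM6 only moves the IC50 from 1.5 to about 3.2 mM. Assuming full block at saturation, 1 / (1 + (5/3.2)^1.8) leaves about 30% even with TRPM6 present, against about 10% without it. So a tenth would resemble TRPM6-deficient cells without proving anything about its absence, and rat kidney may follow a different curve anyway.

To make the comparison fair, I need the matching solution: 120 mM Cs-glutamate, 8 mM NaCl, 10 mM HEPES and 2.7 mM EDTA at pH 7.2. I'll interleave 0 and 5 mM MgATP, calculated in WebMaxC, and read +80 mV at 400 seconds. Free Mg2+ rises with added MgATP and also inhibits, so I'll include nucleotide-free pipettes with free Mg2+ matched to the 5 mM solution.

If I do get a tenth, I'll titrate MgATP, fit a curve for these cells, and measure TRPM6 protein directly in fresh and week-old cultures.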